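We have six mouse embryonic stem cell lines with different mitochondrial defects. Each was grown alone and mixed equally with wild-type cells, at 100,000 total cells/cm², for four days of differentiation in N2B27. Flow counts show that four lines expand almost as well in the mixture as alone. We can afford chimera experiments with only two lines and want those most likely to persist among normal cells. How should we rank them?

The usual approach is to rank these counts directly, but crowded wells can make a vulnerable mutant look resistant.

Consider what produces a count. A mutant expands M-fold alone. Wild-type neighbours remove a fraction E of that yield, leaving C = M(1 − E). Hence E = 1 − C/M, with each expansion calculated as final divided by seeded mutant cells.

However, E also depends on the medium. Defective cells survive through the stress effector ATF4, and their elimination requires extracellular L-proline to repress it. Dense cultures probably exhaust proline, pushing E towards zero even for susceptible lines.

Therefore, reseed before ranking. Try 10,000, 20,000 and 40,000 total cells/cm², with monocultures at matching totals. Replace a fixed volume of medium containing about 0.2 mM proline daily, and count on days three and four. Rank the lines at the density where a known loser is eliminated best and monocultures stay healthy.

The density evidence covers one genotype and laboratories disagree, so check each candidate across the series before committing animals.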